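Intracellular staining is meant to count the monkey blood cells that make interferon-alpha on meeting inactivated virus. A drug traps the protein inside them, but anything secreted earlier escapes detection. Because sooty mangabeys stop responding sooner than rhesus macaques, adding the drug late can make mangabeys seem unresponsive. Any brief response can be mistaken for none if observation starts after it subsides.

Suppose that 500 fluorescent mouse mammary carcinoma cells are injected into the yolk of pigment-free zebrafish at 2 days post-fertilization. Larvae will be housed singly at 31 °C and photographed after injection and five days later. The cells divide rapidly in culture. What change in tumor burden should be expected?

The second photograph, like the delayed drug, may arrive after the event of interest. Tumor cells gained and then cleared would be as invisible as the secreted interferon, and a line that grew well could be recorded as unable to grow.

No particular value can be predicted. Yolk grafts may enlarge, remain level or decline, even when the cells thrive elsewhere, and laboratories differ. B16 mouse melanoma at 31 °C can reach about 170% of its starting burden by day 3 before dropping abruptly, perhaps through host immunity. For this carcinoma, such a peak is only a suspicion. Pilot yolk against the perivitelline space at the same temperature, measuring tumor area times mean fluorescence daily. If a peak appears, report peak over initial burden as growth and final over peak as persistence. Otherwise, report final over initial.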